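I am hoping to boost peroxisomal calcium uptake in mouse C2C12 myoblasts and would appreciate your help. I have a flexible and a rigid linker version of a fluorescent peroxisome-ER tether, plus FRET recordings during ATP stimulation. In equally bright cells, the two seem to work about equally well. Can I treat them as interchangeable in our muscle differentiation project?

Not yet, because native contacts could be covering for one of them. Run both, alongside a non-bridging construct, with control or Acbd5 siRNA. Confirm knockdown by blot, then test across independent transfections whether depletion changes the difference between tethers.

Equal brightness also misses linker effects on delivery and organelle placement. Measure tether fluorescence on peroxisomes and their distance from the nucleus, and compare cells where both overlap. Describe any remaining difference as a property of the constructs. This advice rests on limited HeLa evidence, so try it in a small myoblast pilot.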